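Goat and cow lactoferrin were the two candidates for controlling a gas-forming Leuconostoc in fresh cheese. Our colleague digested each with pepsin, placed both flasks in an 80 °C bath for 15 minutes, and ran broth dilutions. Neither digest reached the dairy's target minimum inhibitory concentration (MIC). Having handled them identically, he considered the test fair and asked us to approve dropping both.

We asked him to wait, because identical handling may have weakened both candidates. The hot bath used to inactivate pepsin can strip a lactoferrin digest of most of its antibacterial effect, raising the MIC by an order of magnitude or more. Although lactoferricin withstands heating, the whole mixture may owe its effect to less robust components.

The repeat needs a fresh digest of each protein, divided between two vessels. One goes through the bath. The other stays unheated and receives 1 M NaOH dropwise, with stirring, until its pH is steady at 8.0, which also inactivates pepsin. Once pH and salt are equal, he should read both MICs by the same criterion and divide the heated value by the unheated one. Fourfold or greater differences across independent preparations suggest damage, while one doubling could be chance.

Whether goat protein or this organism will show the effect is uncertain. If the unheated digests also fail, he can drop them. Any that passes should next be tested in the cheese.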